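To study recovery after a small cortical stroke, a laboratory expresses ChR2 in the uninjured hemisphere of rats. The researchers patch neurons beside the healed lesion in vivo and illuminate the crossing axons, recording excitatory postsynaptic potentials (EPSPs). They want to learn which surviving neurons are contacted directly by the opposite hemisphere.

Which test should they run? They should stimulate at about 20 mW before and after 1 mM topical tetrodotoxin, confirming spike block by current injection. Direct EPSPs remain, and relayed ones disappear.

Must they add 4-aminopyridine, as in slices? No, strong light in vivo should sustain release without that convulsant. Because the evidence comes from mice, they should verify this on a known direct pathway.

Can later recordings be drug-free? Yes, if pre-drug latencies cleanly separate the two outcomes. They can then apply that cutoff, probably around 5 ms, under unchanged illumination.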